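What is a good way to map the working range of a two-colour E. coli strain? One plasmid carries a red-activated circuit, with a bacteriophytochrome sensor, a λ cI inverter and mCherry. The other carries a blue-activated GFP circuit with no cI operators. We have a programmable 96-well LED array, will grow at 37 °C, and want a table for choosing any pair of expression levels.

Best answer: Your lights will change three proteins, and you plan to read only two. The third is an intermediate in an inverting stage.

Such a stage is busiest when it looks idle, because keeping an output off means making plenty of repressor. Any side effect of that repressor will therefore appear in the conditions that seem least demanding.

Here cI is abundant without red light. A GFP curve measured with red off may therefore be depressed, and a table built from it would underpredict GFP once red comes on. Competition for ribosomes would have led you to expect the reverse.

A cI inverter can lower expression from a circuit with no designed cI target. Whether it does so through stray DNA binding or cell physiology is unknown, and you will need to measure the size yourself.

Write the expected cI level beside every light combination, then read both reporters over a full grid of red and blue, including zero. Include several weak red doses, since these sensors can be half activated at 1–2 µW/cm². At a fixed blue dose that gives clear expression, divide background-corrected GFP per OD with red on by that with red off. A ratio above one suggests suppression linked to cI. Repeat with the same red sensor lacking the inverter, and if GFP stops depending on red, the inverter is implicated.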